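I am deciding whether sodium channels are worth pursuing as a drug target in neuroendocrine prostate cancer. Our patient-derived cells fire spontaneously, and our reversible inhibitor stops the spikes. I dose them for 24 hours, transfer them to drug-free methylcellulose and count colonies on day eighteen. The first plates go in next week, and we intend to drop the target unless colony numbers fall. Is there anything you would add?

Add plates that contain inhibitor for all eighteen days, and base your decision on those. Your present design could discard a good target. Cells silenced for a day may raise their excitability, so moving them into drug-free medium can stimulate them and yield more colonies.

Split one suspension among vehicle, uninterrupted inhibitor and your existing transfer protocol. Replenish the compound often enough to maintain block, confirming this by patch clamp or calcium imaging in parallel cultures. Give a non-excitable prostate line the same treatments to expose unrelated toxicity. Collect lysates for phospho-CREB before dosing, during exposure and at several points after transfer. A rise above baseline after transfer would suggest rebound.

Pursue the target if sustained, verified block lowers colony counts and spares the control line, even if the transferred cells outgrow vehicle or next-day viability is unchanged.

My concern comes from tetrodotoxin in mouse lung cancer cells, so your compound and tumour type need this direct check. Do not substitute a rest before plating, because nobody knows how long rebound lasts.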